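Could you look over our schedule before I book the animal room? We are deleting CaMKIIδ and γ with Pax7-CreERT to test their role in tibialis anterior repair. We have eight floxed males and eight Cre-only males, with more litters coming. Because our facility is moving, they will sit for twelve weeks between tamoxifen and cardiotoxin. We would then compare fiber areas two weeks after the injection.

Plan on injuring twice. Even twelve weeks may leave CaMKII in resting satellite cells, which could hide a repair defect. The proliferation that follows injury should dilute it.

After tamoxifen, give both groups cardiotoxin and let them regenerate for eight weeks. Put your extra litters through the same treatment, then blot myoblasts from their repaired muscles against controls. When CaMKII is gone, reinjure that muscle in the main groups and compare areas 14 days later.

Support for this persistence is still preliminary, so also blot fresh satellite cells from uninjured, tamoxifen-treated spares.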